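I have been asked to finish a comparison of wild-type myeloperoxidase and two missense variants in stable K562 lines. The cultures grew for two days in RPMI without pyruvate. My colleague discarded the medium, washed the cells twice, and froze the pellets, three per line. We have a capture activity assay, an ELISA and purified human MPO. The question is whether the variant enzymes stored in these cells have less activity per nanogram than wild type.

Before dividing activity by antigen, I should consider where this enzyme has been. MPO secreted into culture medium can be irreversibly inactivated by hydrogen peroxide there, to a different degree in each line, while the ELISA goes on counting it. Comparing secreted enzyme therefore calls for catalase during culture.

My samples are washed pellets, though, and the question concerns stored enzyme. It has not spent two days sitting in the medium, and catalase outside cells does not improve intracellular specific activity. The missing pyruvate gives me no reason to regrow anything.

I will lyse all nine pellets identically with protease inhibitors, clear the extracts, and dilute them into each assay's working range. One set of wells gets antibody capture, washing and TMB. Another gets the ELISA, since the activity reaction can destroy antigen. With both curves made from our purified stock, relative specific activity is 100 × active MPO / total MPO. I will compare each variant with wild type and report the result as intracellular specific activity.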